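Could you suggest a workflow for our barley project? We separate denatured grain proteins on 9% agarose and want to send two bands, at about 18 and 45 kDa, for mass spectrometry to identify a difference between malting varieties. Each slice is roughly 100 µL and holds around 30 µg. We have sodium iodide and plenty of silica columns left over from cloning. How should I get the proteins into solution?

The usual approach is to melt, bind, wash and elute as for DNA, but much of the protein then binds and apparently never comes off. Oxidation during heating may crosslink it, so the essential change is to add a thiol before you melt the slice. Putting it only in the eluent is insufficient.

Give each slice 1 mL of 7.5 M NaI and 400 µL of 3.75 M NaCl, for final concentrations of 5 M and 1 M. Add 15 µL of fresh β-mercaptoethanol, which is about 1%. Bring the pH just below 5, which should modestly help the 18 kDa protein bind. Warm only until the gel dissolves and spin the liquid through in portions.

Rinse with absolute ethanol, since 70% ethanol removes protein. Elute with 0.1% SDS in 20 mM Tris at pH 8, and tell the facility that the samples need detergent removal.

The mechanism is inferred and the size of the benefit is uncertain, so first compare spare slices with and without thiol against a known input on SDS-PAGE.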